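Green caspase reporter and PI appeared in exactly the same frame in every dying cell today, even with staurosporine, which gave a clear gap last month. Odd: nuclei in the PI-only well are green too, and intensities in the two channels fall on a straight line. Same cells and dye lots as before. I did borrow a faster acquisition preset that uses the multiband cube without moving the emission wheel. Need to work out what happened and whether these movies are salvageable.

This is almost certainly PI bleeding into green. Blue light excites PI, and the multiband cube passes its red emission when the wheel doesn't select a green filter.

1. Confirm by imaging the PI-only well with both presets. The green nuclei should disappear with the old one.
2. Using today's background-subtracted, unsaturated PI-only images, fit the slope of green against red. Subtract that slope times red from each background-subtracted green frame, keeping the originals.
3. Check that PI-only nuclei go blank and staurosporine regains its gap.

PI timing and morphology should be usable. Caspase timing is doubtful, since bleed-through alone wouldn't erase earlier green signal. Rescale the contrast to look for it. If it's absent, check the preset's excitation and exposure, confirm reporter was added, and repeat with separate emission filters.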